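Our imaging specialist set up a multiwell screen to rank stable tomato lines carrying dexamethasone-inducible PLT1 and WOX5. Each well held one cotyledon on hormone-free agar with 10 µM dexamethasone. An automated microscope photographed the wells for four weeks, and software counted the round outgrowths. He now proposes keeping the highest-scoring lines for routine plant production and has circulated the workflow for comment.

Repeat the screen with dexamethasone supplied from an alginate bead on each cotyledon, and rank lines by cotyledonary embryos and rooted plants per explant. In wells, as in dishes, inducer throughout the agar covers tomato tissue with globular structures that go no further. The software is counting those dead ends. Beads will lower its counts while giving embryos capable of becoming plants.

Fill the wells with agar lacking both hormones and dexamethasone. Cast beads by dispensing sterile 1.6% alginate, 10 µl at a time, into excess 1% calcium chloride. Give them over an hour in pH 5.8 liquid Murashige and Skoog medium with vitamins, 20 g/l sucrose and 0.5 g/l MES. Load them in that solution plus 10 µM dexamethasone, trying two hours initially, and position them on the adaxial surface.

Exposure time is not established. Refresh beads if nothing responds, and remove them sooner if crowded globules stall. Move cotyledonary embryos to inducer-free medium, and extend follow-up to about eleven weeks for shoots. Since bead performance has not been quantified, reserve wells for solvent-only beads and dexamethasone agar.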